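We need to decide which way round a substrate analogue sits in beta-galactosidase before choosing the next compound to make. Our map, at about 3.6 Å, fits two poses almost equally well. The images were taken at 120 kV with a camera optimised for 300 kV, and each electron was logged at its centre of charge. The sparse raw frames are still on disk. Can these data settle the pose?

The pose depends on fine detail, which depends on where each electron is placed. Model an event as charge Q at the entry point plus a weak tail q, probably backscattered, a distance d away. Its centre of charge is wrong by qd/(Q + q). Compact events suffer little, but extended ones are better located by their brightest pixel.

Any remaining position error erodes high-frequency signal, while a point count carries full noise at every frequency. Extended events should therefore fade out at high frequencies, and distributing them over their own footprints achieves that.

So recount before fitting. Threshold the gain-corrected frames and find connected events. Leave those under five pixels at their centroids, and assign 1/N per pixel to any other event of N pixels.

The rule has little testing across cameras. Hold alignments constant and confirm that 2FSC/(1 − FSC) rises, where FSC is the half-map Fourier shell correlation. Then repeat processing from motion correction and refit both poses. Hope for a few tenths of an ångström, and leave the pose unassigned if both still fit.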